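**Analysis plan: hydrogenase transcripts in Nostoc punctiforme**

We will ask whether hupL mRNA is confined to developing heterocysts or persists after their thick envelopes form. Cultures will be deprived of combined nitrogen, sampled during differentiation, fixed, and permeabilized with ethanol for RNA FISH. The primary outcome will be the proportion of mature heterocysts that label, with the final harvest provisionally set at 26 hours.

Conventionally, every unlabeled heterocyst at the endpoint would count as nonexpressing, but that endpoint might fall within a temporary gap in labeling. Anabaena PCC 7120 heterocysts prepared with ethanol lose cox2 signal between about 20 and 24 hours, yet label at 48, mature-looking cells among them. If envelope formation blocks probe entry, our species could be affected too, on a schedule of its own.

A pilot will therefore cover 16, 20, 24, 26, 36 and 48 hours, continuing regardless of blanks. Permeabilization will be uniform, and each harvest will supply hupL, ribosomal RNA and no-probe preparations.

An observer blind to FISH signal will score maturity from reduced chlorophyll fluorescence together with a thick envelope. Late positives will keep that assignment.

Harvests with ribosomal labeling in vegetative cells but none in heterocysts will be reported as uninformative and omitted from the outcome. Any inferred loss of hupL will require RT-qPCR support.

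We will replace the provisional endpoint with the latest pilot time at which mature heterocysts pass the ribosomal check.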